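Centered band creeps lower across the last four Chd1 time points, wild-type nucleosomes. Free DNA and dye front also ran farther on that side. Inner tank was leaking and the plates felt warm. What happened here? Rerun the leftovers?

The gel almost certainly ran unevenly. Chd1 can't move the dye front, so the creep is no evidence of repositioning. The leak probably dropped the buffer level, making the field and heating uneven, and that side ran faster.

Yes, I'll rerun the leftovers, provided they were quenched and kept cold. First I'll reseat the gasket and check that the filled inner tank holds for ten minutes, then run a fresh gel in chilled buffer at about 100 V. Loading out of time order, with the same sample on both sides, will separate lane effects from real changes.

If the creep disappears, I'll quantify the new gel. If it follows the late samples while free DNA runs level, or the leftovers have fallen apart, I'll repeat the time course.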